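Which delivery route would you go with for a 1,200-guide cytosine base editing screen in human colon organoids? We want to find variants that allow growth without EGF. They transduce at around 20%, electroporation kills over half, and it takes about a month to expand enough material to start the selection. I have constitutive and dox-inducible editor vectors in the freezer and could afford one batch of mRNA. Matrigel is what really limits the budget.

I'd use the dox-inducible editor, establish that line first, and add the guides by lentivirus. You can then expand without a month of deaminase exposure and avoid electroporation losses at library scale.

- Select a polyclonal editor line and bank it. Check editing with and without dox using a test guide, including after a month in culture, since silencing is the main risk.
- Transduce about 3 million cells with the library. Your 20% rate gives mostly single integrations and 500 cells per guide, but scale up for dissociation losses.
- Select and expand, keeping at least 600,000 cells per replicate. Induce for five to seven days, starting around 1 µg/mL dox, then allow several days for recovery.
- Take a baseline sample and split into arms with and without EGF, ideally in two independent replicates. Include nontargeting guides and positive controls that activate the RAS pathway.

To save Matrigel, pilot suspension culture in about 5% matrix. Dropping to 200 to 300 cells per guide is also reasonable for strong positive selection. Check first that unedited organoids actually stop growing without EGF, and add a titrated EGFR inhibitor if they persist.

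I'd buy the mRNA only if the inducible line silences or leaks badly, and electroporate with enough excess cells to preserve coverage. The constitutive vector is the cheaper fallback if your organoids tolerate it. Cells with little editor activity might outgrow edited ones during your month of expansion, so first check that editing with a neutral test guide holds from about two weeks to a month.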